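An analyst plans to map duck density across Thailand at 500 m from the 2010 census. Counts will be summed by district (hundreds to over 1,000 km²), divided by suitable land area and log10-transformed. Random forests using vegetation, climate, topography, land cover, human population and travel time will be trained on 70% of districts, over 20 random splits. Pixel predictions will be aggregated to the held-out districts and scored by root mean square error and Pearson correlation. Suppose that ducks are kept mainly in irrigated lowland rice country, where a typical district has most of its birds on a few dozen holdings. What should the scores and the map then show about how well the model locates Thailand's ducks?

I'll follow the ducks from census to score. They start on holdings, and summing by district keeps their number but discards their locations. Dividing by suitable area spreads them evenly over land that is mostly duckless. A 500 km² district has 2,000 pixels, so a few dozen holdings put most of its birds in roughly 1–2% of them.

The forest therefore learns what duck-rich districts look like. Irrigated lowland should stand out well, but nothing in training distinguishes a paddy pixel with a large flock from its empty neighbour. Aggregating predictions then cancels misplacement within each district: I could shuffle the pixels inside it and get identical scores.

I also wonder about the logarithm, since back-transformed predictions tend to undershoot totals, and about neighbouring districts falling on both sides of a split, which flatters performance. Both probably matter much less than the lost locations.

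I expect respectable correlation and error, with a map that correctly highlights the rice lowlands. At 500 m, however, it will overpredict most lowland pixels and underpredict the main holdings, often by tenfold or more, and the scores will not reveal this. They validate district densities only. I would present the map as a regional expectation and test finer claims against georeferenced holdings or village counts.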